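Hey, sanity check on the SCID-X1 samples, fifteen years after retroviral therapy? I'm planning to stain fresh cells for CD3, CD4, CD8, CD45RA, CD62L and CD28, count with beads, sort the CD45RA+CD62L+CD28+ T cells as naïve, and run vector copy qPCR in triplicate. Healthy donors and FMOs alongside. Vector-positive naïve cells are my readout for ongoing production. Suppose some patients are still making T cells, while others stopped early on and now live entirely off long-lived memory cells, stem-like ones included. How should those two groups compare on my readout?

Your panel has no CD95, and that matters because stem-like memory T cells are also CD45RA+CD62L+CD28+. They will fall inside your naïve gate, and since they descend from corrected cells, they will carry vector too.

In a healthy donor they make up only a few percent of T cells, so they are usually a modest impurity. In someone whose production stopped many years ago, they could be nearly everything left in that gate. Both of your groups should therefore have vector-positive “naïve” cells, probably at similar copy numbers, since T-cell development in SCID-X1 depends on the transgene. Bead counts may well be higher in the patients still producing cells, but a low count wouldn't tell you whether output was weak or absent. FMOs and healthy donors can't separate populations that share all your gating markers.

I'd add CD95 before you run these, and sort the CD95-negative true naïve cells separately from the CD95-positive stem-like ones. Then measure TRECs in the sorted fractions, ideally with CD31 staining on the CD4 cells as supporting evidence, because true naïve cells can also persist for years. Ongoing producers should have a clear vector-positive, CD95-negative population with substantial TRECs. Patients living entirely off memory should have almost none of those cells and very low or undetectable TRECs.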